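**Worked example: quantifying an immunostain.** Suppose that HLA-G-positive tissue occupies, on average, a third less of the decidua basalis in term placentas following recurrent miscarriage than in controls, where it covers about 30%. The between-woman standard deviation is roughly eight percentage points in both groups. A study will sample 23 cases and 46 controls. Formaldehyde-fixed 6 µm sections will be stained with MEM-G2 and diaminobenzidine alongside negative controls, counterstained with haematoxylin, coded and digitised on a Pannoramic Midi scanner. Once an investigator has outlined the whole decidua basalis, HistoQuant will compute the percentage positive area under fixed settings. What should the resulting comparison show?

I'll begin by putting the effect on the scale that the software reports. A third less than 30% is 20%, so the expected gap is ten percentage points, or 1.25 between-woman standard deviations. The standard error of the difference is 8 × √(1/23 + 1/46), which is about two points.

My main hesitation is the hand-drawn outline. Including extra fibrinoid or villous tissue changes the denominator, and two investigators will not draw exactly the same boundary. How much would that matter? To bring a true 30% down to 20%, someone would have to enlarge the region by half with entirely unstained tissue, and do so in only one group. That is implausible when the whole decidua is outlined on coded slides. A consistently generous outline, say 10% too large, would give about 27% and 18%, preserving the relative difference. Even random outlining error of four points, added to the stated variation, would raise the standard deviation only to about nine and the standard error to about 2.3.

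I also wonder whether the fixed threshold could miss faint DAB or count dark haematoxylin. Either could shift the absolute percentages somewhat. However, brown and blue are readily separated, the negative controls would expose false positives, and the settings apply to both groups. Nothing here suggests an error approaching ten points in one group.

I therefore expect the comparison to show about 20% positive area in cases and 30% in controls, with a 95% confidence interval for the reduction of roughly 6 to 14 percentage points. A two-sample test at that difference gives t of about 4.9 and p below 0.001, and the study has over 99% power at the two-sided 5% level. Individual values will overlap, but the recurrent miscarriage group should show a clearly smaller HLA-G-positive share of the decidua basalis.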